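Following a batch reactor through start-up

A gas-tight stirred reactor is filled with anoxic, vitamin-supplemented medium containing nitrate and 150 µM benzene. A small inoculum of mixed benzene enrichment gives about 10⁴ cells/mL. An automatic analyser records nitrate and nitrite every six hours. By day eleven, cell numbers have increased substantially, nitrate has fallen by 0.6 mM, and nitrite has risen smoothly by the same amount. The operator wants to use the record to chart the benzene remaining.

The telling detail is that nitrite is still rising one-for-one with nitrate loss after a very small inoculum. This is the pattern expected before benzene degradation begins. Other members of the community can multiply first, apparently using vitamins or other additives, even when the recipe looks too dilute to matter. The reactor probably still holds nearly all its benzene.

Dividing the trace by 15 nitrite per benzene, or by 10 to allow for biomass, would chart a loss of 40–60 µM that may never have occurred. Frequent readings cannot identify the electron donor. When degradation does begin, nitrite tends to accumulate more slowly, so even a background-corrected conversion can then fall short severalfold.

Build the chart as follows.

1. Label the existing record as nitrate-reducing activity, with little or no benzene consumption likely.
2. Obtain benzene concentrations by gas chromatography. Run replicate sealed cultures alongside uninoculated, benzene-free and vitamin-free vessels, measuring both anions in each.
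3. Plot nitrite against nitrate consumed, and mark where the slope falls below one. Use a plot of benzene against nitrite to verify that this marks the onset of degradation.
4. Compare vessels at equal stages of degradation, since their lags may differ by weeks.
5. Follow suspected degraders, such as Peptococcaceae, as total cell count multiplied by copy-number-corrected 16S fraction.
6. Check the electron balance. With denitrification, each nitrite formed accounts for two electrons, and each remaining nitrate consumed accounts for five. Subtract the benzene-free total and compare the remainder with 30 electrons per benzene lost, less an allowance for biomass.

No fixed nitrite concentration marks the transition. The early phase may be small or absent with a dense, active inoculum or without organic additives. Its attribution to vitamins is also provisional, which is why the vitamin-free vessels are needed.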